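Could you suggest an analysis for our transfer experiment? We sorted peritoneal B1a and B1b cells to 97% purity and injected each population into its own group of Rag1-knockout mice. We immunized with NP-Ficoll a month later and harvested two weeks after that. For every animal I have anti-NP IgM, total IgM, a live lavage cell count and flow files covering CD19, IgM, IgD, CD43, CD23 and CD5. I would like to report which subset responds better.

Count B1a and B1b cells separately in every recipient, and relate its anti-NP IgM to each count. After six weeks, mice given B1a cells may hold both subsets, through CD5 loss or contaminant outgrowth. Comparing groups or dividing by total B cells could then hide a real difference.

1. Gate CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative cells. Only then split by CD5, using a staining control and intact wild-type cells.
2. Multiply each subset's fraction of live cells by the live lavage count, and plot the numbers by group. If both groups kept their sorted phenotype, compare them directly.
3. Otherwise, check reconstitution with total IgM and plot anti-NP IgM against each count. Calculate Spearman correlations and look within groups, since pooling can create a trend.
4. Repeat with total B1 number. An equally good fit points to overall engraftment.

Titers that follow B1b numbers in both groups suggest that CD5-negative cells drive the response, whatever their ancestry. Evidence for this drift is thin and laboratories disagree, so let your own counts decide whether it happened.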